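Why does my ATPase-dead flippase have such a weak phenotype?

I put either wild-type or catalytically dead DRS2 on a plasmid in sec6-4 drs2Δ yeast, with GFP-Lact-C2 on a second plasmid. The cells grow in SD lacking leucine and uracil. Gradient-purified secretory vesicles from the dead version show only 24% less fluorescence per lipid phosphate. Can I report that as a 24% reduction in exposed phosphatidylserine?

Your readings arise from two sources added together: probe bound to phosphatidylserine, and background that persists without that lipid. SD cultures can have so much background that only about a third of the normal signal is specific. Your 24% drop could then mean roughly 70% lost.

That proportion is not well established, so determine it yourself. Prepare vesicles in parallel from phosphatidylserine-free sec6-4 cho1Δ carrying the probe and an empty vector. Use the same SD, with 1 mM ethanolamine, for everything. Report remaining exposure as (dead − cho1Δ) / (wild type − cho1Δ), with uncertainty across preparations.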